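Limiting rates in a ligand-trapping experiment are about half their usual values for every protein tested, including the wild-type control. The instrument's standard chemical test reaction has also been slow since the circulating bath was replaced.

The cell is almost certainly colder than you think. A slow chemical standard clears the proteins, and halved rates suggest a drop of roughly 10 °C.

Measure the temperature at the cell block with an independent probe. If the bath itself is also off, check its setpoint, calibration offset and whether it is controlling from the internal or external sensor. If only the block is off, look for a closed valve, airlock, kinked hose or pump set to internal circulation.

Once corrected, allow 20 to 30 minutes to equilibrate, then rerun the standard and wild type. If they stay slow at a verified temperature, remake the reagents and any shared buffer.

Repeat the measurements made since the swap rather than rescaling them, because variants can differ in temperature dependence.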